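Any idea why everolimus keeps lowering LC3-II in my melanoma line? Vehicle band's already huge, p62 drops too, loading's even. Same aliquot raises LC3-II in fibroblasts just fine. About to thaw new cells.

Hold off on thawing, because everolimus is probably working. LC3-II and p62 falling together is what you'd expect if autophagic degradation has sped up. Many melanoma lines have high basal autophagy, so extra turnover drains an already large LC3-II pool, whereas fibroblasts usually start low and show the rise in production.

Test it with four conditions: vehicle, your usual everolimus dose, 100 nM bafilomycin A1, and both together, for about four hours. If you normally treat overnight, also run that schedule with bafilomycin added for just the last two to four hours. If the combination gives more LC3-II than bafilomycin alone, flux is up and you can carry on. Load about half your usual protein, since that huge band could easily saturate, and probe phospho-S6 to confirm mTORC1 inhibition.

If bafilomycin rescues the band but the combination is no higher, the cells may already be near maximal flux. Fresh medium and 50–70% confluence can lower the baseline, and 250 nM Torin 1 will show whether there's any room for stronger induction. If neither protein recovers, consider reduced synthesis and check LC3B and SQSTM1 mRNA, or measure flux with an mCherry-GFP-LC3 reporter.

I'd only go back to the freezer if the vehicle band has grown over recent passages, growth has changed, or a mycoplasma test comes back positive.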